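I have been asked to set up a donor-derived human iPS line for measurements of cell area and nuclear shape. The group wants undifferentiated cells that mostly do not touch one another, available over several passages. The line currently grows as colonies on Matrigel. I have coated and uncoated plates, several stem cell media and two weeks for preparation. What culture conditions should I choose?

Simply thinning the Matrigel cultures will leave me with colonies again. A better candidate is untreated polystyrene, although I would normally reserve it for suspension work. Sparse H1 embryonic stem cells attach to it and self-renew mostly apart in fibroblast-conditioned medium with continuous 10 µM Y-27632. I cannot assume that an iPS line will either attach or float, so I need a pilot.

I will seed about 10,000 dissociated cells/cm² in that medium into untreated and Matrigel-coated wells, keeping the inhibitor in both. I will count attached cells on days 1 and 3, then score separation and Oct3/4. That tells me whether dispersal happens, without explaining it.

If few attach, I will try poly-D-lysine, and if they cluster, I will seed fewer. Stalling or differentiation on plastic means staying with Matrigel. Poor growth on Matrigel too means troubleshooting and repeating.

If they multiply, remain mostly separate and retain Oct3/4, I will adopt the plastic, passage with trypsin-EDTA every 3–4 days, confirm pluripotency before extended use and monitor karyotype.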